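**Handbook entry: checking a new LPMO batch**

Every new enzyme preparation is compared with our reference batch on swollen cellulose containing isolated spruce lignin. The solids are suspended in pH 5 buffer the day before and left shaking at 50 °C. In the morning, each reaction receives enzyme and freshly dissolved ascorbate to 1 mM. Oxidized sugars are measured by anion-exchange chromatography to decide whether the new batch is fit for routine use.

1. Identify the electron donor, because it determines whether the schedule needs changing. When lignin alone supplies electrons, a warm day with cellulose before enzyme addition can reduce yield, and everything should be mixed fresh. Here ascorbate goes in with the enzyme, so the reaction does not depend on lignin for electrons. Proceed as usual.
2. Prepare the suspensions the day before, treating all tubes alike so that both batches meet the same substrate.
3. Dissolve ascorbate just before use, since it oxidizes in solution. Add it with equal enzyme doses and incubate all tubes for 24 hours.
4. Include a no-enzyme blank containing ascorbate, which contributes peaks that could be mistaken for product.
5. Compare replicate blank-corrected oxidized peak areas between batches and apply the normal acceptance limit, since the enzyme is the only variable.
6. Revisit the schedule if ascorbate is ever omitted. Findings on lignin timing are sparse and vary between labs, so check held against fresh mixtures at that point.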